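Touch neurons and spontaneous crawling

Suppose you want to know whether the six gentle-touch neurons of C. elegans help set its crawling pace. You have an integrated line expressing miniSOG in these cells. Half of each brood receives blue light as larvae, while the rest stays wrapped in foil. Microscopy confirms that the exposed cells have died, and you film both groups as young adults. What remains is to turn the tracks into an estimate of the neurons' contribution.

First establish whether the foil-wrapped worms crawl normally. Expressing miniSOG in touch neurons can slow worms without illumination, so siblings may match because both are impaired. Neither confirmed killing nor larger samples removes this bias.

Track carriers and background-matched noncarriers, each with and without illumination, alongside a mec-4 loss-of-function mutant. Use undisturbed hermaphrodites on food, since touch-insensitive mutants are much less lethargic off food and their males stay active. Allow 30 minutes for settling, then record for 15.

Estimate three speed differences with confidence intervals, accounting for plate and day:

- Transgene effect = dark carriers − dark noncarriers.
- Light effect = illuminated noncarriers − dark noncarriers.
- Added ablation effect = illuminated carriers − dark carriers − light effect.

If dark carriers are already slow, a null ablation effect cannot show that the neurons are dispensable. Try independent or lower-expression lines, and confirm by acute silencing. If both carrier groups match noncarriers while the mutant is slow, the null is informative.

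Laboratories differ on the dark defect, so measure it in every line you use.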